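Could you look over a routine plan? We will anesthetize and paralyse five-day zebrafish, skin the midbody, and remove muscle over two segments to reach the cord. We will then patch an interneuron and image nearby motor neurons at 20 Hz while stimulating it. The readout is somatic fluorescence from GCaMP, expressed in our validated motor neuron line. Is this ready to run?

Cutting through muscle before imaging motor neurons gives me pause whenever the label has to arrive from outside. A bath-applied AM dye probably enters these cells along their peripheral axons, so for that method one removes only skin and soaks the intact muscle for an hour. Going deeper risks breaking the supply line and letting dye into interneurons.

That problem requires a dye in the bath, however, and you have none. Your motor neurons make their own indicator, and opening the cord's surroundings won't change which cells express it. You also aren't recording from a peripheral nerve, while your patch pipette does need a clear path to the cord.

Yes, it's ready. Remove the muscle over the two segments as usual, then patch and image.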